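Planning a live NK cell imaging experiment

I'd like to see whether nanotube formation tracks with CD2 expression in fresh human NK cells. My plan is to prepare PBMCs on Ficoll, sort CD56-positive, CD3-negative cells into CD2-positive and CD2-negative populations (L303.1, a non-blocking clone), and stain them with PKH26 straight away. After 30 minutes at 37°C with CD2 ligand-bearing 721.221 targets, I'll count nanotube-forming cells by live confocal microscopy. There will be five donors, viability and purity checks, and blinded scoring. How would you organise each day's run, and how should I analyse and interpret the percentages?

Only the CD2-positive cells will carry bound sorting antibody, which could matter if it prevented CD58 binding or triggered the receptor. However, L303.1 is non-blocking, and activation through CD2 generally needs particular antibody pairs or deliberate cross-linking. It is unlikely to alter your comparison, so you can use the cells directly.

Run one donor per day, handling both fractions in parallel. Prepare PBMCs, sort live singlets and check purity. Stain both fractions identically with PKH26, quench with serum, wash and check viability. Use the same cell density and target ratio, for example 1:1, and stagger the co-cultures so that each is imaged at 30 minutes. Alternate the order between donors.

Collect z-stacks at 37°C with fixed settings, choosing fields without looking for tubes. Define a nanotube beforehand as a thin, continuous NK-to-target connection above the substrate. Score coded files, aiming for 100 to 200 live NK cells per fraction, and record target contacts too.

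Calculate the percentage of nanotube-forming cells in each fraction for each donor. Plot the five pairs and report the mean difference with its 95% confidence interval and a paired t-test. Your sample size is five, however many cells you count.

A consistently higher percentage in the CD2-positive fraction would mean that nanotube formation tracks with CD2 expression in fresh NK cells, with causation left for a later blocking experiment.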